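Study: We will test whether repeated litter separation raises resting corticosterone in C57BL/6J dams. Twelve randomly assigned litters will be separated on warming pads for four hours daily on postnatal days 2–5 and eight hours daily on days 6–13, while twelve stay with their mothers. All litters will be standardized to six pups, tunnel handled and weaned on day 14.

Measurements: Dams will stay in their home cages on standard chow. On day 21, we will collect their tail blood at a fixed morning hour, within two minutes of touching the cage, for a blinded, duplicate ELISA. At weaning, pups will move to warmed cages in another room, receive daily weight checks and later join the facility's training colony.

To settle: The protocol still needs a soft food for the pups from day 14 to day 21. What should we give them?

At day 14 our pups will have incisors and newly opening eyes, but they will only just be starting to sample solid food. They are unlikely to manage hard pellets or reach a hopper and sipper reliably, so whatever we offer has to supply both calories and water at floor level. The separated pups may also be lighter at weaning, which would leave them less in reserve.

The choice would matter to our result if the food could reach the dams, since a rich or sweet supplement could alter their feeding and resting corticosterone. But it first appears after weaning, in different cages in another room, while the dams stay on standard chow. They cannot eat the leftovers or the pups' droppings, and with nursing over, better fed pups cannot change the demand for milk. Abrupt weaning may itself affect the dams, but it happens on the same day in both groups, whatever the pups eat afterwards.

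Diet could also leave a mark on the pups' growth or later stress responses. That would be a concern if we were measuring those things, but the pups contribute no samples and go on to the training colony. We therefore have no experimental reason to buy a purified diet or match intake between groups, and can choose on welfare grounds alone.

The remaining risks lie in the dish. Wet food in a warmed cage dries out and sours, and small pups can climb into it, soak their coats and become chilled. A liquid milk replacer would be more prone to spilling and spoiling than a thick mash. Some pups may be slow to start eating, but our daily weighing should reveal that in time for us to help them.

We can be confident that the usual approach suits this study. We will give both groups our standard chow, soaked in drinking water to a soft, thick mash and served in a shallow dish on the cage floor from day 14 to day 21, alongside their normal pellets and water. We will replace the mash at least daily and keep hydration gel within easy reach.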